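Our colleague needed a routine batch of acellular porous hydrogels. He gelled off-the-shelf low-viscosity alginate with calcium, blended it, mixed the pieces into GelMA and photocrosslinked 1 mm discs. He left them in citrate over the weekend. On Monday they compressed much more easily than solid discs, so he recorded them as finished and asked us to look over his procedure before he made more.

These discs may still contain alginate, since incompletely leached gels soften too. Citrate undoes the crosslinks, yet commercial chains are probably too long to diffuse readily out of GelMA. For the next batch, he should first reduce them to around 16 kDa by stirring at 20 mg/mL and 80 °C, covered, for three days. After 3.5 kDa dialysis and freeze-drying, he can template as before and leach for 48 hours. Experience across labs is inconsistent, so he should confirm that fluorescein-tagged alginate leaves the disc centers, using his original stock as a control.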